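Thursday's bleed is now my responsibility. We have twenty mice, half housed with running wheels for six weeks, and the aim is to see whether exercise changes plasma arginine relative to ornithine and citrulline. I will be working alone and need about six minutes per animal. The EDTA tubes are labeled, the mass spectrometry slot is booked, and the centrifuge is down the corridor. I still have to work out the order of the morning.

Ordinarily I would line the tubes up on ice and spin them all afterward, but that leaves the first one waiting two hours. In mouse blood, that can be enough for plasma arginine to sink below 20 µM while ornithine climbs above 150 µM. Arginase is the suspected cause, and neither chilling nor a smooth draw assures me that it has stopped. My endpoint, arginine/(ornithine + citrulline), could drop from about 0.8 to under 0.1 for reasons unrelated to running.

So I will move the centrifuge in on Wednesday and space the animals further apart. For each mouse, I will draw, spin immediately, transfer the plasma, and quick-freeze it before starting the next. I will write down the draw and freezing times, store everything at −80°C, and ask the facility to precipitate proteins promptly after thawing.

The evidence is still slight, and no safe waiting time has been established. Before allowing even small batches, I would split blood from several runners and controls and confirm that the longest wait has little effect beside the exercise difference I hope to detect.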